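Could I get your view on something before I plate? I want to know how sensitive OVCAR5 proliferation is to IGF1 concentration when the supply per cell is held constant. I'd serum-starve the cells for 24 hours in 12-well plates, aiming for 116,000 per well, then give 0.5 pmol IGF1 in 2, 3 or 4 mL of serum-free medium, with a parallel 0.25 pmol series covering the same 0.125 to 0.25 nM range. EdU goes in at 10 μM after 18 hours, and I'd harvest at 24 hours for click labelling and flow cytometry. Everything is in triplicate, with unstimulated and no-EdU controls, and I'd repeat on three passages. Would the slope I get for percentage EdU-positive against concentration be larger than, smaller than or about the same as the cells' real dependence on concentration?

I'd start with the medium, since lower concentration also means greater depth, roughly 5 to 10 mm in the main series. Could oxygen become limiting? With only about 30,000 cells per square centimetre, I roughly estimate a drop of a few tens of micromolar from nearly 200, too little to restrict S-phase entry.

Extra medium also dilutes whatever the cells secrete. Diluting growth factors would steepen the slope, while diluting IGF-binding proteins is part of how these cells respond at fixed supply. An unrelated autocrine effect would have to rival the IGF1 response over a twofold dilution, which seems unlikely after a medium change. Unstimulated wells at each volume would show it.

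Then I think about the plastic, because a few nanograms of IGF1 can adsorb. But wetted area per millilitre changes only by about a quarter between 2 and 4 mL, so losses should be fairly similar across the series. I'd use insulin-free, IGF-free BSA as a carrier.

I expect your slope to be about the same as the real dependence on added concentration, with EdU at 10 μM final in every volume. It could well be shallow, since the range is only twofold and binding proteins buffer free IGF1.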